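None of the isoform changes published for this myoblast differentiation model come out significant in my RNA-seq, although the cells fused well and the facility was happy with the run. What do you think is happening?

Most likely your experiment is underpowered for isoforms, which need much more data than gene expression does. First, view a few published events as sashimi plots in IGV, and check that Myog and Myh3 rise as expected.

- If junction reads are sparse, depth or library type is the limit. Aim for 50 to 100M pairs of 100 bases or more, topping up existing libraries if they're complex enough. A 3' tag library needs remaking with full transcript coverage.
- If the shifts are visible but not significant, suspect replication or analysis. Use at least three, preferably four or more, independent differentiations, and test junctions with rMATS, since whole transcript estimates can blur single exon changes. Match events by coordinates on the same genome build. If you used satuRn, it can miss real changes with three to five replicates, so try edgeR's diffSplice (4.6 or later), dividing counts by their Gibbs or bootstrap overdispersion to allow for ambiguous reads. This may not help on every dataset, so check whether the published events return.
- If coverage is good but the shifts are absent, your samples may be too similar. Confluent day 0 cells may already be differentiating, and unfused cells dilute the myotube signal. Harvest controls at about 50% confluence, match the paper's time point, and enrich myotubes by brief trypsinisation. If the markers look wrong too, check for swapped labels.

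The deciding test is RT-PCR on leftover RNA with primers flanking two or three published exons, such as Bin1 exon 11. If those switch, the biology is fine. Running the paper's raw reads through your pipeline will then separate an analysis problem from a data problem.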